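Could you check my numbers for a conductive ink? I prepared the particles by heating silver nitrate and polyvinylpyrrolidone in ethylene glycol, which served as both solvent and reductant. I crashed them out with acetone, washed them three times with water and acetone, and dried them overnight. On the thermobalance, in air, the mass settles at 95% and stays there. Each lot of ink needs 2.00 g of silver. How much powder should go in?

Use 2.11 g of powder, which is 2.00 g divided by 0.95.

Before equating a residue with silver, I check whether the recipe could leave another solid that withstands heating. Particles made with sodium borohydride deserve that concern, because its borate by-product can precipitate during acetone washing and later be counted as metal. Your reductant was ethylene glycol and your recipe is boron-free, so that salt cannot form. Residual glycol evaporates and the capping polymer burns in air, which makes the ordinary interpretation appropriate.

First, confirm that your 95% is expressed relative to the powder as you will weigh it. If the software reset the starting mass after a drying hold, dry your portion the same way.

Next, mix the powder so that your portion represents the batch, and keep the jar closed because the polymer takes up moisture.

Finally, weigh out the 2.11 g and disperse it as planned. Count the roughly 0.11 g of remaining material, mostly polymer, in your formulation. You need no salt correction or additional purification for this calculation.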